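Picture Toxoplasma parasites gliding through a gel. You fit one of their kinases with a fluorescent protein and a switch for destroying it, and fewer of them glide before you've touched the switch. Destroying the kinase then adds nothing, so you think it irrelevant. Probably the tag's bulk had already done the damage.

Now take the A2A adenosine receptor. Put a large purification tag on the tail inside the cell, and it takes much more agonist to get a response, probably because the G protein is obstructed. Put the tag on the outside end, and signalling is normal. Both times, our tool interferes with the job we're studying.

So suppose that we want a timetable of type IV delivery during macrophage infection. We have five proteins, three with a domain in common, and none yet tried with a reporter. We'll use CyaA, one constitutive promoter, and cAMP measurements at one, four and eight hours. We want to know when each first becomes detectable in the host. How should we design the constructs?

Notice that we'll be timing modified proteins and drawing conclusions about natural ones. A large addition can get in the way of the very contacts that a process needs. If CyaA does that, a protein could look late or absent, just as the kinase looked irrelevant, and our timetable would partly record our cloning choices.

The kinase is helped by a smaller tag, but we need CyaA's activity, so we'll move it, as with the receptor. Which end? You can't reason that out. Signals are typically C-terminal, yet some substrates are efficiently delivered only with CyaA there, and our three relatives needn't agree. Build ten fusions, both ways for every protein. Confirm expression, and test them in wild type and a secretion mutant at all three times. Read each orientation separately, and never call a protein undelivered on the strength of one well-expressed negative.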